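A gene editor would naturally assume that a cell expressing an inserted reporter also expresses the corrective gene beside it. When the reporter has its own promoter, however, bright cells can contain almost no corrective protein, possibly because one promoter interferes with the other.

A parasitologist might equally assume that malaria cysts in a mosquito's gut foretell an infectious insect. At high temperatures, many such infections never reach the salivary glands. Each observer sees real progress, but overestimates success because another hurdle remains.

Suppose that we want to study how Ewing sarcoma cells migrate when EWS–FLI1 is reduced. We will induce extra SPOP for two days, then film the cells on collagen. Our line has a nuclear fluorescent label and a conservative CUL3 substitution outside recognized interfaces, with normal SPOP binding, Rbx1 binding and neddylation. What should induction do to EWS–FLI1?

Line up the cases, which share a logic rather than a mechanism.

| Case | Reassuring sign | Remaining hurdle |
|---|---|---|
| Edited cell | Reporter glows | Making corrective protein |
| Mosquito | Cysts form | Reaching the glands |
| Ligase | Complex assembles | Capturing and ubiquitinating substrate |

EWS–FLI1 may fall, but assembly cannot promise it. If it stays high unnoticed, unchanged movement could persuade us that it has no role in migration.

The point to learn is that even a conservative cullin change outside known interfaces can impair degradation with all three checks normal, apparently by weakening adaptor–substrate binding. Support comes from E358Q, and other variants need their own tests.

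Before filming, blot for EWS–FLI1 after induction. Compare its recovery per SPOP in pull-downs with vector, wild-type CUL3 and variant, briefly inhibiting the proteasome to even out inputs. Deplete CUL3 and SPOP separately in this line and several wild-type lines. If effective depletion leaves substrate unchanged in ours, move the migration experiment to a line that responds.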